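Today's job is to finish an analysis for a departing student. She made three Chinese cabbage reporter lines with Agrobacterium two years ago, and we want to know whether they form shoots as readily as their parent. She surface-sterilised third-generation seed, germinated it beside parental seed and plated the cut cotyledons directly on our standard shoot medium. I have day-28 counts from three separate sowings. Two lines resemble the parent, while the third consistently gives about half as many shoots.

A halving in transgenic cabbage makes me think of the cost of infection. That arises when the explants themselves are inoculated with Agrobacterium. In such work I would put 50 µM tenoxicam in the germination medium alone, as later treatment seems ineffective, and try higher NAA levels on the infected petioles.

But these cotyledons came from sterilised seed, generations after the transformation, and were plated directly. Carrying a T-DNA does not make a seedling infected. The parent and all three lines had the same bacteria-free handling, so the ordinary comparison stands and the medium can stay as it is.

I will calculate shoots per explant for every line in every sowing, treat sowing as a block, and compare each line with the parent using Dunnett's test. I will report the differences with confidence intervals. If the third line's deficit is clear, I will record that it regenerates less well on our medium. An insertion effect or an inherited change from tissue culture could explain that, but these counts cannot distinguish them.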